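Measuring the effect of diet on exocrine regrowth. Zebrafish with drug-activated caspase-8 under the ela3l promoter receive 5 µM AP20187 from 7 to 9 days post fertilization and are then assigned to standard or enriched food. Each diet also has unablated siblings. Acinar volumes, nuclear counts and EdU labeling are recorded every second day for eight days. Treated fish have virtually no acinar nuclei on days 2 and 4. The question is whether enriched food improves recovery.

Divide each treated volume by the mean for unablated siblings of the same age and diet, then compare the recovery curves. This accounts for the effect of food on ordinary growth.

An expanding remnant can confuse such curves when ablation takes place during rapid acinar proliferation, before about 7 days post fertilization. These larvae began treatment at 7 days, and their nuclear counts support essentially complete loss. The schedule therefore needs no change. Report the difference between diets with a confidence interval, accounting for shared tanks, and interpret it as a difference in regeneration.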